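When a thawed virophage stock infects nothing, it is tempting to decide that it never could. Yet some of these small viruses, which multiply alongside giant viruses in marine microbes, reportedly lose infectivity on freezing, by an unknown mechanism. More generally, a negative result from preserved material may describe only the preservation.

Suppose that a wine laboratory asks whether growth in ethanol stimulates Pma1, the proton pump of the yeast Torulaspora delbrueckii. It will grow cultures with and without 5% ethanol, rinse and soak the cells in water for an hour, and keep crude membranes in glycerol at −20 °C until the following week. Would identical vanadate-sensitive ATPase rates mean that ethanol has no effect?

This negative would also come from a freezer, where vulnerable activities can fade while resilient ones carry on. The pump could be the equivalent of the virophage, with one complication: neighbouring enzymes can keep the assay looking alive. A real response to ethanol might vanish unnoticed.

Baker's yeast gives grounds for that suspicion. Its Pma1 loses around 80% of its activity to glucose starvation and around half to frozen storage, even in glycerol. After both, whatever vanadate inhibits can be entirely background that oligomycin also inhibits.

The laboratory should omit the soak and assay membranes the day they are made, taking the rate with 40 µM oligomycin minus the rate with 400 µM vanadate. Retesting a frozen portion should then show whether this species tolerates storage.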